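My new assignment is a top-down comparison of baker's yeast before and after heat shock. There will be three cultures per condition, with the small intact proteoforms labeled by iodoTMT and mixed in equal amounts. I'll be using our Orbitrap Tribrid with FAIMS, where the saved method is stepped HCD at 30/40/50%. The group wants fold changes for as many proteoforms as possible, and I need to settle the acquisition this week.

I can only deliver a fold change for something that has cysteine and all six reporters, so that is the count I care about.

The saved method does badly on that count with small E. coli proteoforms spread eightfold across channels. About a quarter of the cysteine-containing identifications qualify, even though their ratios look right in a single-lysate mix. Taking a 25% CID scan for identity and a separate 80% HCD scan for reporters lifts that to about 60%. The quantified list roughly doubles while the identified list shrinks by about 30%.

Mine is yeast with balanced channels, so I shouldn't promise the group a gain of that size. Still, the change needs no extra bench work, which makes it the sensible starting point. One additional injection of the real pool under the saved method will let me compare both the number and the share with complete reporters.

I'll build the CID plus HCD method now, and go back only if the stepped injection quantifies as many.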